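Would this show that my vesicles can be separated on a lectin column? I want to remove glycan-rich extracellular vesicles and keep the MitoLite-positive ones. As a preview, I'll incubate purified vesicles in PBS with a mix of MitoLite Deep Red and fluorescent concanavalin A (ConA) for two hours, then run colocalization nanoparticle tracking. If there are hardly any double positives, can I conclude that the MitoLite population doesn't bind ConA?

Best answer: You would be inferring that two populations are distinct from a lack of overlap between labels applied at once. That only works if each label remains detectable in the other's company. When one suppresses the other, particles carrying both targets look as though they carry just one, and having different targets is no protection.

Your pair can behave this way. A preparation in which about a fifth of particles stain with MitoLite alone can show almost none when ConA goes in with it. ConA may keep the dye out or quench it, but the mechanism hasn't been established. You could therefore see no overlap even if every vesicle you want binds ConA, and then lose those vesicles on the column.

Stain with MitoLite first. Add 1 µL of working solution to 10 µL of vesicles at about 1 × 10¹⁰ particles/mL and leave it dark at room temperature, trying an hour to begin with. Add 1 µL of ConA without washing, and dilute to 1 mL at about two hours.

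Run each dye alone too, with matched volumes and exposure times. The positive fraction in each channel of the dual stain should be near its single-stain value, although MitoLite can still fall short by up to a third. Once you know that most of that population is visible, judge your column idea by double positives as a fraction of MitoLite positives.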